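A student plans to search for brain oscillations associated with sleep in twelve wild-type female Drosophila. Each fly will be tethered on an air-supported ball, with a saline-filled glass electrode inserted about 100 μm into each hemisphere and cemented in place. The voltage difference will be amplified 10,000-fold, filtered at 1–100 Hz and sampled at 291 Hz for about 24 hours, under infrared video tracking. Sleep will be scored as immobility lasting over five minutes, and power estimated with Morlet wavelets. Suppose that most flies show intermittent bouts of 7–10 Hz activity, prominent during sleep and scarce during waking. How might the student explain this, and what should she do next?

Let's follow the fly. She is tethered, implanted and placed on the ball, where she recovers, walks, grooms and eventually settles. Hours later she may be asleep, but she could also be drying out or starving, which our five-minute rule would score the same way. For decline to explain the rhythm, the bouts would have to accumulate late in flies that never properly resume activity. Bouts that recur between periods of vigorous walking would argue against that, and we can check this on the video.

While she rests, could the ball rock her at 7–10 Hz? The electrodes are cemented, she is tethered, and the differential recording rejects much of what both sides share. An artefact would have to survive all that and switch on and off while both fly and airflow remain steady. It should also appear as readily in brief waking pauses as in sleep. That makes it an unlikely explanation.

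We should also notice that sampling at 291 Hz folds a 300 Hz mains harmonic down to 9 Hz. However, the 100 Hz filter attenuates it, and any remainder should form a narrow, persistent line regardless of behaviour. That fits poorly with intermittent, sleep-linked bouts.

Our likeliest reading is therefore a real sleep-associated oscillation, produced by neurons synchronising intermittently, perhaps during a particular stage of sleep. The student should first align the bouts to sleep onset and waking, comparing them with short waking pauses and with early and late portions of the recording. She should then deliver graded vibrations during sleep with and without the rhythm, to confirm reversibility and test whether it marks a different arousal threshold. After that, she can locate its source with a multichannel probe and ask whether sleep deprivation or activation of the dorsal fan-shaped body increases it.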